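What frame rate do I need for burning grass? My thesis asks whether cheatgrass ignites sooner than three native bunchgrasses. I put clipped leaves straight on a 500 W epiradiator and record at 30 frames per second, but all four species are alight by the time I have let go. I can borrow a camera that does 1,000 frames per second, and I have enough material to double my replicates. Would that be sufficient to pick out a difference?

Your present camera should be fine once you turn down the heat reaching the leaves. When grass lights while it is still landing, there is no clear starting moment, and neither extra frames nor extra replicates are likely to recover a useful delay.

Make a stand that holds 2-mm wire mesh about 1 cm off the disc. With nothing on it, look for a thermocouple reading of 370–400 °C, keeping vertical airflow steady at 0.1 m/s. Load 0.2 g of leaves snipped into 2-cm sections. Much less may not ignite, and much more makes pile height matter. Flame should now take something like 1–4 seconds, or 30–120 of your frames.

This is a lightly tested starting point, so use some spare material to check both extremes of thickness and moisture. Go higher if anything still lights at once, and lower if anything merely smoulders. Use one final height for all four species.

Include oven-dried leaves alongside fresh ones, too. Otherwise cheatgrass could come first simply because it was drier when you clipped it.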